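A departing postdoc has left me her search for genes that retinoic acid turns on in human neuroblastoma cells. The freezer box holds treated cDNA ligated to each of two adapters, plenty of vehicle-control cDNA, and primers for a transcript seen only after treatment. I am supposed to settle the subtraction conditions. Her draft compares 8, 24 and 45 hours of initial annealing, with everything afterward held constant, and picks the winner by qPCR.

Changing one variable looks tidy, but here it could select the wrong winner. The longer arms subtract better while using up the single strands needed to build two-adapter templates in the second hybridization. With the buffer held constant, both might fail to amplify, and I would conclude that 8 hours is best.

So I need six conditions. Every duration starts at 68 °C in 5% polyethylene glycol, with control cDNA in 60-fold excess. When I unite each pair of tubes, without denaturing, one version stays at 5% and the other goes to 15%, taking 2.5 µl of 55% stock into 10 µl. That extra crowding revives the stalled reaction. All six then get 24 more hours, dilution, fill-in and nested suppression PCR.

I will look for product first. Among the conditions that amplify dependably, I want the greatest marker gain over starting cDNA, with shared transcripts low but still detectable. I expect 45 hours with the increase to win, although support for that exact time is slim.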